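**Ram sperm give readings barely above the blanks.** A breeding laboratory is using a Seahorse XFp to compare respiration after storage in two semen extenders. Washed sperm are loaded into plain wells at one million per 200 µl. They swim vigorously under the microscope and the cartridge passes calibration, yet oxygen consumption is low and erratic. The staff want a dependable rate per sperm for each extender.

**Likely cause.** Too few cells are being measured. One million is a load for attached sperm. Swimmers spread through the well, leaving about 10,000 in the 2 µl space that the sensor reads.

**Remedy.** Raise the concentration before resorting to an adhesive, which restricts movement. For mouse sperm, about 8 × 10⁶ per 200 µl gives stable respiration and acidification, and mixing replaces the oxygen consumed despite the density. That figure is not established for rams, so try a series of loads around it. Program two minutes of mixing, one of waiting and three of reading, and average the third through sixth cycles.

**Verification.** Choose a load that reads well above the blanks, does not drift, and lets raw oxygen return to its starting level every cycle. If successive peaks decline, extend the mixing or reduce the load.

**Calculation.** When the run ends, mix each well and count 10 µl. Multiply sperm per µl by 2 µl and divide the measured rate by that number. Using the entire well's population underestimates respiration about 100-fold, whereas settling makes the chamber-based figure too high.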